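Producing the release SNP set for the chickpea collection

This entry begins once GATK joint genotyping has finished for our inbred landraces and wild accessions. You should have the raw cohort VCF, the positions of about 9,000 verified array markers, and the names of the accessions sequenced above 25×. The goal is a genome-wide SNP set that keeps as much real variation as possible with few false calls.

We use variant quality score recalibration (VQSR) with a cleaned marker resource. Step 2 matters most.

1. Subset the raw VCF to the array positions, preserving the annotations. These values describe how our reads behave at each marker, and they are what the model learns from.
2. Delete records meeting any of these conditions: QD < 2, FS > 60, MQ < 40 or SOR > 3. Array verification does not protect a site from mismapping or strand bias in our libraries. Left in, such sites make artifacts look normal and force a sensitive tranche to accept very low scores.
3. Plot the annotations and count the retained markers, to confirm that the thresholds suit this cohort.
4. Declare the retained markers as both training and truth, because training shapes the model and truth sets the cutoff. Use a prior of 13, which follows from Q = −10 log10(1 − p) at p = 0.95.
5. Run VariantRecalibrator on the raw SNPs with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then ApplyVQSR at 99.9%. Only the resource needs prefiltering.
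6. Also produce a hard-filtered set and a VQSR set using every marker, since evidence for this procedure is narrow and indirect. Exclude SNPs common to all three sets, as they hide the differences.
7. Build a benchmark from the deep accessions, whose genotypes are most reliable. Require hard-filter passes, no missing calls, a minor allele count of two or more, and heterozygosity no higher than 20%.
8. Compare each set's principal component clusters and linkage disequilibrium decay with the benchmark, remembering that it was itself hard-filtered. Smeared clusters or faster decay suggest false calls and justify trying a stricter tranche.

For extremely divergent material, or where trusted markers are lacking, ordinary hard filtering is acceptable.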